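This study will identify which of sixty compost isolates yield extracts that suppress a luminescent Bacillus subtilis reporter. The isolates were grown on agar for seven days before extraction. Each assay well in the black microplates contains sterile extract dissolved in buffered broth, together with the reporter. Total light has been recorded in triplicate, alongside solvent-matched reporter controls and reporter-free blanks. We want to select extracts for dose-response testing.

We will analyze these readings as ordinary percent inhibition. Whole-well light can mislead when a reporter is embedded in agar above a producer, because a poorly diffusing antibiotic may spare a luminous ring at the wall. Living isolates can also dim a reporter through competition, which is why coculture screens require signals to reach instrument background. Our assay wells contain sterile extracts in liquid. They have no agar layer to shelter survivors and no living isolate to compete, so partial reductions are informative and the existing measurements can be used.

For each well, we will calculate percent inhibition as 100 × (control mean − sample signal)/(control mean − blank mean), using the solvent controls and blanks on the same plate. We will report the mean and standard deviation for each extract. Plate quality will be assessed as Z′ = 1 − 3(control SD + blank SD)/(control mean − blank mean), with values above 0.5 accepted. Extracts giving the largest consistent reductions will advance to dilution series, where growth measurements will confirm activity.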